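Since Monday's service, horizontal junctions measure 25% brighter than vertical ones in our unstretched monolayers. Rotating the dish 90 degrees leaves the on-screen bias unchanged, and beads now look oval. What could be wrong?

The bias is in the microscope, since it stays fixed on screen when the dish turns. With oval beads, the likeliest cause is astigmatism from something misaligned or overtightened during the service, such as a dichroic, or a DIC prism left in the light path. Either can smear the image in one direction, so junctions running along the smear stay bright while those across it are blurred and dimmed.

First remove any DIC prism, analyser or polariser, clean and reseat the objective, apply fresh immersion medium, and check the correction collar and that the stage insert sits level. Then take a stack through 100 to 200 nm beads at the centre of the field, using roughly 50 nm pixels if you can and 0.1 to 0.2 µm steps.

If the oval's long axis flips by 90 degrees through focus, you have astigmatism. Try another objective and dichroic to see which component it follows. If the elongation keeps its direction and disappears when the prism comes out, you have your fix. On a point scanner, horizontal elongation could also be a bidirectional phase error, which disappears with unidirectional scanning. If large beads are oval too, check the X and Y scale with a grid slide. Smearing that changes with exposure or scan speed suggests vibration, so check that the table is floating and no cable is pulling on it.

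Should none of that cure it, call the engineer back with bead stacks from before and after Monday, if you have both, and ask for realignment under the service. Accept the repair when beads are round and unstretched monolayers give a ratio near 1.

Meanwhile, flag everything acquired since Monday and reimage where possible, because a flat 25% correction will not hold across focus and junction widths. For urgent work, use another microscope, or image each field at both dish orientations and take the geometric mean of the ratios in sample coordinates.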